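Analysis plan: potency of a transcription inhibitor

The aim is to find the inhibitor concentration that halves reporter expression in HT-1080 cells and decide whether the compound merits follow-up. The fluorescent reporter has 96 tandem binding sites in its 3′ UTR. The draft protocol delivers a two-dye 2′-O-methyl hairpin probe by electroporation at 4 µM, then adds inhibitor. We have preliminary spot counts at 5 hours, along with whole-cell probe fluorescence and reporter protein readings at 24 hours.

The probe dose must be settled before potency is fitted. Although these beacons neither recruit RNase H nor block ribosomes, roughly 1.6 µM or more can elevate target mRNA and protein in susceptible cells. Stabilization is the likely but unproven cause. It could blunt the apparent inhibition, which normalizing to vehicle would not repair.

1. Load cells at concentrations from 0.05 to 5 µM. Fix after 5 hours and label the coding region by single-molecule FISH.

2. Locate spots independently in each channel in three dimensions, then pair them. Report matched/FISH spots and matched/beacon spots. Only the former exposes missed transcripts.

3. Run two-color FISH on the same transcript to establish attainable agreement, expecting roughly three quarters. Identify the doses at which beacon detection has flattened out.

4. In parallel cultures, assay mRNA by quantitative RT-PCR and protein by flow cytometry at 5 and 24 hours. Divide each by its value in cells electroporated without probe. This is the decisive control, because beacons and FISH can agree closely on an inflated RNA population.

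5. Adopt the lowest plateau dose at which both ratios stay at one within assay precision. The first candidates are 0.4-0.8 µM. Support for that range is narrow, so step 4 must confirm it for our construct.

6. Repeat the inhibitor series at that dose, counting between 30 minutes and 5 hours after loading. By the next day, expect beacons to miss about half the transcripts.

7. For whole-cell readings, subtract autofluorescence and calculate signal = reporter − (reference × R), where R is the reporter-to-reference ratio of unbound probe imaged identically. Check this semiquantitative value against spot counts.

We will then fit vehicle-normalized counts against log inhibitor concentration and report the concentration that halves them, with its confidence interval. The preliminary 4 µM data will be marked as potentially inflated and excluded from the follow-up decision.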